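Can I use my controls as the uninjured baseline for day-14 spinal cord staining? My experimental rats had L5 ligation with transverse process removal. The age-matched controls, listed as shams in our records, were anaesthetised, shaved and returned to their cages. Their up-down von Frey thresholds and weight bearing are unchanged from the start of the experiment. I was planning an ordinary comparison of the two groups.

A hasty answer would see "sham" and wrongly suspect leftover surgical hyperalgesia. That concern applies after nerve exposure with bone removal, when rats can overreact to strong forces at two weeks despite normal thresholds and stance. Results vary between labs, so with such animals you would check by grading responses well above threshold and comparing the change in curve area with that of naive rats.

Your controls were only anaesthetised and shaved, so they have no surgical injury to recover from. Use them as the uninjured baseline and run your planned comparison.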